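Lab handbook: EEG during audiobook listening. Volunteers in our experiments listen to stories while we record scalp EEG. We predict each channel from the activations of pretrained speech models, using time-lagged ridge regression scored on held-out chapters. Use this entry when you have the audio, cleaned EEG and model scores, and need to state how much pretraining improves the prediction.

1. Create the comparison model from its configuration, using default initialization. Do not make it by permuting pretrained weights. Permutation can erase speech information that fresh weights transmit, which inflates the apparent gain from pretraining.

2. Keep fixed audio preprocessing unchanged, load no learned normalization statistics, and repeat with several seeds. This keeps learning out of the control and shows its chance variation.

3. Predict the EEG directly from the model's input, with the same regression and lags. Early untrained layers should do about equally well, because they carry much the same information. If they do far worse, check for silent or saturated units.

4. Select a spectrogram baseline on validation chapters, including log-mel and cochleagram candidates. This shows what simple acoustics can achieve. An untrained waveform model can fall below it without being faulty.

5. Report the pretrained score minus the mean default-initialized score, together with that baseline. List any permuted score separately, since its distance from the fresh model reflects the choice of control. Evidence for that penalty is limited and comes from spiking data, so compare both controls before assuming its size in EEG.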